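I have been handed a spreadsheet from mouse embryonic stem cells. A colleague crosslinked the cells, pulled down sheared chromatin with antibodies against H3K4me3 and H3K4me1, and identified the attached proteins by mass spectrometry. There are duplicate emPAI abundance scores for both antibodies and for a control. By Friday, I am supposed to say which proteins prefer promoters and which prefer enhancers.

I'll average duplicates, require fivefold enrichment over control, and provisionally call promoter where H3K4me3 wins and enhancer where H3K4me1 wins. But these scores reflect every fragment a protein occupies, wherever its peaks are annotated. Polycomb spreads around repressed promoters, where both marks are similarly low. I should therefore expect near ties, with Suz12, Ezh2, Jarid2 and Mtf2 slipping falsely into my enhancer column. Matching duplicates won't reassure me, since they sample the same chromatin. I'll record each ratio and flag all PRC1 and PRC2 subunits by name, whichever side they land on.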